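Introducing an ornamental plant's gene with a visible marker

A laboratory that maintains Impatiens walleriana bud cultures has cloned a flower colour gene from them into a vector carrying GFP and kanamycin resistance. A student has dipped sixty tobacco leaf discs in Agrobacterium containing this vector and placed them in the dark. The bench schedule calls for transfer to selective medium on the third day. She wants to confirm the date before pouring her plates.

The schedule is sound. Three days with Agrobacterium is too brief when the recipient tissue is an Impatiens multiple bud cluster, which needs six or seven days, on nearly dry filter paper to restrain the bacteria. Here Impatiens supplied only the gene. The recipient is tobacco leaf, which transforms readily in two or three days, so waiting longer would mainly encourage overgrowth. The student should move the discs on day three to shoot regeneration medium containing kanamycin to select transformed cells and carbenicillin to suppress the bacteria.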